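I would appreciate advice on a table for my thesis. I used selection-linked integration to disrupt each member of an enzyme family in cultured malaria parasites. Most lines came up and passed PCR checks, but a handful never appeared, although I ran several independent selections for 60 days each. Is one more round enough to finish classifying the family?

Another round would carry over any fault in the plasmid or target site, so put the effort into conditional knockouts. Perhaps a sixth of nonessential genes never yield integrants. Evidence for that figure is limited, so test your workflow on known dispensable genes. When few family members are essential, these misses can make up most of your handful.

Enter them as "Undetermined (no integrants recovered)". Unless a verified knockout already exists, induce excision, confirm it, and track about four cycles beside mock-treated cultures. Reserve "Essential" for genes whose removal ends multiplication.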